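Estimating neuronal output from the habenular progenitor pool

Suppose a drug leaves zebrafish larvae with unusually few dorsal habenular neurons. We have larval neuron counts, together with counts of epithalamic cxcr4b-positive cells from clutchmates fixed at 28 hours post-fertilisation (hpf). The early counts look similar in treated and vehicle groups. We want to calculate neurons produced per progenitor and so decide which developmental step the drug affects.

Start with what contributes to a count. Both pineal projection neurons and habenular progenitors express cxcr4b, so at time t the total is

C(t) = P(t) + L(t) + R(t),

where P is the pineal count and L and R are the left and right habenular counts.

At 28 hpf, P comprises a cluster on each side of the midline. Normally R is about zero and L is zero to a few cells. Hence C(28) ≈ P(28). If the drug abolishes progenitors but spares the pineal, C(28) hardly changes. Dividing the neuron count N by it makes a missing pool look like an unproductive one.

A useful denominator requires L + R to be substantial and P to be excluded. The procedure follows from those conditions.

1. Fix at about 36 hpf at 28.5°C, adjusting for drug-induced delay. This age has limited support, so verify habenular expression in essentially all stage-matched controls.
2. Collect dorsal confocal sections of fluorescent cxcr4b, HuC/D and nuclei. Remove P by outlining the pineal anatomically, since HuC/D marks neurons in both structures. Count L and R individually.
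3. Obtain N from habenular brn3a at 48 hpf, omitting tectal cells.
4. Check retinal cxcr4b, tectal brn3a and pineal HuC/D. Their persistence argues against failed labelling or globally failed neurogenesis, although the pineal may itself be affected.
5. Where signal is low, use the nuclei to tell a smaller territory from dimmer cells. Inspect pax6a, neurog1 and neurod4 inside that territory, as surrounding expression can obscure a local loss.

Now calculate, from group means,

Y = N(48) / [L(36) + R(36)].

Y is a comparative index rather than a lineage measurement. A normal denominator with low Y suggests a later defect. If both terms vanish, Y is undefined and an early defect is supported, though separating specification, delay and death takes further assays. None of this measures the ventral habenula.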